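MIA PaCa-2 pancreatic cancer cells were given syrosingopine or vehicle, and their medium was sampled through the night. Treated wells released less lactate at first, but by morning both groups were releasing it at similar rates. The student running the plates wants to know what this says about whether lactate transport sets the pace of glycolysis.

Efflux equals permeability times driving force: J = P × Δ([H⁺][lactate]). Lowering P traps lactate, which can restore J, so recovery cannot distinguish compensation from fading inhibition.

Therefore measure P early and late. Load lactate, remove it abruptly with drug present, and record intracellular pH (pHi). Then P = intrinsic buffering capacity × initial pHi slope / ([H⁺]in[lactate]in).

Unchanged sustained J with lower P means compensation. Proportional decline supports export limitation only at constant pHi, because slight acidification slows glycolysis.

Check each line, since results vary: breast cancer and osteosarcoma output can remain low, and lactate inhibits mouse T-cell glycolysis.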